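A chromatin biologist who sees a peak of histone H3.3 will assume that DNA's packing proteins are being replaced quickly there. Yet at certain boundaries of silent chromatin in fly cells, replacement is slower than nearby. Possibly H3.3 piles up because it stays longer. How much you find depends on departures as well as arrivals.

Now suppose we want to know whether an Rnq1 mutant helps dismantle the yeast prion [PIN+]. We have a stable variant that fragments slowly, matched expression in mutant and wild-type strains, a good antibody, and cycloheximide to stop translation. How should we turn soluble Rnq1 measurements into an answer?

We too want a rate from an amount, and whereas lingering inflates an amount, prompt removal shrinks it. Freed Rnq1 is our arriving histone, but it may quickly rejoin an aggregate. Wait for it to build up, and you could miss real disassembly.

We know that weak Sup35 prions go on collecting monomer after synthesis stops, so enhanced release may show only as a missing decline. Whether Rnq1 behaves this way needs checking. Run wild type first, for about 100 minutes, and divide soluble protein after by soluble protein before. That ratio, rather than 1, is what the mutant must exceed, across five or more cultures. Then require that 3 mM guanidine hydrochloride, which inhibits the fragmenting chaperone Hsp104, brings the mutant's decline back.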